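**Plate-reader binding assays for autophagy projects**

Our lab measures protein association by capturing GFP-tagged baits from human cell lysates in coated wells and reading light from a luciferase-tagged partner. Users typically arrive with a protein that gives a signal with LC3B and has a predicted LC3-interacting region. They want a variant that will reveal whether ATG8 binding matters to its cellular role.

1. **Prepare two variants together.** Put alanines at core positions 0 and +3 in one, and remove −1 through +8 in the other. Substitutions alone can erase the LC3B signal while leaving most ATG8 binding and function intact. Avoid deleting folded regions or localization signals.

2. **Give all six paralogs their own wells.** Test wild type and both variants with LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. This matters most, since even a sensitive reader cannot detect an omitted partner.

3. **Normalize the readings.** Subtract GFP-only background, divide by input luminescence and captured bait, and scale to wild type. Otherwise, poor expression resembles lost binding.

4. **Require strong, repeatable loss with every wild-type partner.** Any remaining interaction might compensate. Choose the substitutions if they pass, because they disturb less. The deletion's boundaries have little supporting evidence, so revise them if signal remains.

5. **Assay function with both variants.** Verify abundance, localization and turnover, and cross-check by depleting individual paralogs, because a deletion can cause unrelated damage.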